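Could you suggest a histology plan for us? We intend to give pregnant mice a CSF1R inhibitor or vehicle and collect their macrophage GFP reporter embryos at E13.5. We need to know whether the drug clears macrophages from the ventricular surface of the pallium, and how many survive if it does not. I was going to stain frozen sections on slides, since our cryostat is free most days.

Switch both groups to the full agarose slice protocol. At this age, frozen pallial sections on slides show far fewer surface macrophages than living embryos have, so an empty surface would not prove that your drug cleared it.

1. Leave whole embryos in 4% paraformaldehyde at 4°C overnight.
2. Mount hemispheres in 1% agarose and take 500 µm vibratome slices.
3. Put each slice, with its agarose, on a coverslip bearing 1 mm corner pillars. Gently add more 1% agarose and a top coverslip.
4. When it has set, remove the glass, immunostain within the gel, and image by confocal microscopy. Confirm that the label reaches your counting depth.

Do not substitute bare floating tissue, where some regions end up nearly empty without any drug.

In a few vehicle slices, count native GFP cells after the second gel sets, and recount those fields after staining. Patchiness or falling counts mean that the preparation needs fixing. If coverage is even and stable, report depletion as treated density relative to vehicle density.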